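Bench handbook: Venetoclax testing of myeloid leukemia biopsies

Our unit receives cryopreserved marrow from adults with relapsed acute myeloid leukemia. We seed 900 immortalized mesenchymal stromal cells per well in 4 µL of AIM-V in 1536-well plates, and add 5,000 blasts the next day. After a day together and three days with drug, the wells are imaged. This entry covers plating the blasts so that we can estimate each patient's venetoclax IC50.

Counts come from individually segmented nuclei, and blasts added in fresh medium can detach the stroma into uncountable clumps.

1. Condition AIM-V for three days on separate, PBS-rinsed stromal dishes, starting near 70% confluence, because conditioned medium reduces detachment without evidently changing drug responses.
2. Centrifuge it to remove loose stroma, and immediately suspend the blasts in undiluted supernatant.
3. Gently add 2 µL to the existing 4 µL, giving one third conditioned medium.
4. Inspect cocultures and repeat strongly detached screens, because protection is incomplete and the evidence is limited.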